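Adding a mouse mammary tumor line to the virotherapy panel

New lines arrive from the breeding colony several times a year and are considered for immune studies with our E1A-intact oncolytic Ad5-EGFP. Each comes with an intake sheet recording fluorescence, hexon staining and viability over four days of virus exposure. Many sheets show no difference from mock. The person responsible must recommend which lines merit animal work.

1. Reject nothing on the intake sheet alone. Infection can arrest after early gene expression, so apparently unaffected cells may still become more visible to T cells and respond in vivo.
2. Expose each candidate and a permissive human line to 0, 10, 100 and 1,000 PFU per cell. Collect an immediately washed sample to distinguish carryover from new expression.
3. Blot for E1A at 24 and 48 hours. This is the deciding step, because E1A reveals entry that the intake assays miss.
4. Accept all lines with newly expressed E1A. Remove a line only when the highest dose gives none and the human control is positive, since a failed blot proves nothing.
5. Compare surface MHC I and CD80 with mock at about 100 PFU per cell. Analyze all live cells, because an EGFP gate would discard dark responders.
6. Compare vehicle, live virus and UV-inactivated virus in immunocompetent mice, adding unarmed vector if testing a payload. Use CD8 depletion to assess immune dependence. E1A does not guarantee efficacy, and the supporting evidence covers only one line and backbone.
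7. File the intake sheet, because projects on lysis, spread or payload activity still require lines supporting those processes.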